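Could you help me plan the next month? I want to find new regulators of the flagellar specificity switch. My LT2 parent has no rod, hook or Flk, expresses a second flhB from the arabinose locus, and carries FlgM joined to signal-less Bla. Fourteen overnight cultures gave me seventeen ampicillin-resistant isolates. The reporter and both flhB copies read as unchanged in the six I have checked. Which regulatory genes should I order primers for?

Colonies like these arise whenever β-lactamase reaches the periplasm, by any route. Your extra flhB hides the usual recessive mutants, so perhaps half of what remains will be secY (prl) alleles, which let Sec accept proteins without signal peptides. Sort the isolates before ordering regulator primers.

Start by deleting fliP in all seventeen and retesting on ampicillin, with arabinose present. Any that stay resistant are bypassing the flagellum. Sequence their secY, and check the unsequenced reporters for deletions joining them to the upstream flgA signal peptide.

For those that become sensitive, sequence fliQ, fliP and fliR in the original isolates. A partly defective pore probably delays FliK long enough for it to act on FlhB with nothing to measure, though that delay is inferred. Deleting fliK and, separately, restoring flk should each abolish resistance. Also compare ampicillin minimum inhibitory concentrations using FlgE-Bla and FliK-Bla in a rodless background. Lower values than with a wild-type pore support a defect, but normal ones do not exclude it.

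If one allele recurs across cultures and proves recessive, supply its wild-type gene too and select again.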